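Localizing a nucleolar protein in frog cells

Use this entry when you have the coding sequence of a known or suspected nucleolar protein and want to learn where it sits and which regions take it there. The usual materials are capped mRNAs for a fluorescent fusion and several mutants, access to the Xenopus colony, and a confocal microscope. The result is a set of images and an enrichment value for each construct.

1. **Choose the cells to suit the protein.** Stage V–VI oocytes offer large nucleoli, but these are already assembled, and a true resident may fail to join them. Its sites are probably full and exchange slowly. Gar1 and Nhp2 accumulate there, while their partners Dkc1 and Nop10 do not detectably do so. Use embryos for Dkc1, which accumulates in them. Pilot both systems for other stable core subunits, including Nop10, because the evidence is sparse and the explanation untested.

2. **Run the full-length fusion first, beside Gar1 or fibrillarin.** The control shows that the procedure works. Only accumulation of your own protein makes loss of targeting measurable.

3. **For oocytes, inject about 1 ng and wait one to three days.** Isolate nuclei under oil to retain soluble protein. If its glow hides the nucleoli, isolate others in oocyte Ringer's solution and let it escape for 20 minutes.

4. **For embryos, inject 100–500 pg at the one- or two-cell stage.** Image about a day later, after gastrulation, when nucleoli have formed. These doses are customary starting points, so use the least that gives a clear signal.

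5. **Divide nucleolar by nucleoplasmic intensity after subtracting background.** Use unwashed nuclei, since washing drains the denominator. A ratio near or below one indicates no enrichment.

6. **Take oocyte failures to embryos before recloning.** If the fusion is intact and nuclear and the control works, the tag may be fine. Extra mRNA is unlikely to help when sites are occupied.

7. **Once the parent localizes, alter binding sites and disordered regions separately.** A deletion that removes both cannot tell you which mattered. Remember that endogenous protein can mask a deletion's effect.

8. **Test unenriched mutants for access.** Attach an anti-GFP nanobody to the red-tagged mutant and coexpress GFP-fibrillarin. Recruitment shows that the mutant can still enter the compartment.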